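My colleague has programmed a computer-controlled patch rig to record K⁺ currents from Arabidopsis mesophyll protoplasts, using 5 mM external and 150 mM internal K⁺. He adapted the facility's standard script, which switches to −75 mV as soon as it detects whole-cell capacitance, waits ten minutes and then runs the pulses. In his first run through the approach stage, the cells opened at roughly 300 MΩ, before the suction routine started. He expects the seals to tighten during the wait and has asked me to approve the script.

The −75 mV wait should be changed before he records. It seems sensible because little K⁺ current flows near equilibrium. However, these protoplasts are entering whole-cell mode without a gigaseal, and in that state sustained negative voltage often makes inward current climb until the cell is gone. Automating the rig does nothing to remove that risk.

The script should command 0 mV from before contact and keep that value when capacitance appears. It should proceed only after the holding current has dropped and flattened, which generally takes ten minutes or less, and it should flag any growth in inward current. Small test steps must then confirm input resistance and access, because low current at zero says little about the seal.

His short negative pulses can stay, provided every sweep is followed by 20–30 seconds at 0 mV. Automatic leak subtraction must be disabled, as K⁺ channels remain open at this hold and their current would be subtracted too.

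Support for this practice is limited to one group using protamine-coated pipettes, and the mechanism is unknown. If he wants a negative hold, he should first compare drift and survival in spare cells.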